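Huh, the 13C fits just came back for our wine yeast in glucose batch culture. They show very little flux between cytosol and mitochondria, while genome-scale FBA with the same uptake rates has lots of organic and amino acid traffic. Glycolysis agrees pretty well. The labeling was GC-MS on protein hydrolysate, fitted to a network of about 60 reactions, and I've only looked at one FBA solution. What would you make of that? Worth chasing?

It's worth an afternoon, but I wouldn't read biology into it yet. Most likely your FBA solution is one of many equally good ones, because mitochondrial transport is often free in these models and shuttles can carry large, arbitrary fluxes. Glycolysis is largely fixed by glucose uptake, so that agreement says little.

The 13C fit may also understate the traffic. A 60-reaction network omits most carriers and often merges pools, and hydrolysate labeling resolves only a few compartment-specific precursors. Still, low net flux is plausible, since glucose represses respiration in batch culture.

Run parsimonious FBA, then loopless flux variability analysis on the transporters at 99% of maximum growth. Sum the net transport for each metabolite and compare it with the 13C confidence intervals, both per 100 glucose. If the traffic collapses or the ranges overlap, there's no conflict to chase.

If it persists, constrain ethanol, glycerol and oxygen to measured values, since FBA tends to respire too much. Then impose the well-determined 13C fluxes. A clear drop in growth points to something the model needs those shuttles for, often NADH or NADPH balancing, so close them one at a time to find it. If you're using Yeast 6 or 7, start by setting the bounds of r_1117 to (0, 0). This unsupported mitochondrial aspartate transport allows a loop that inflates growth at high glucose-to-oxygen ratios, so it can survive flux minimization.

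Finally, add any surviving shuttle to the 13C network and refit. An equally good fit at high flux means your labeling can't see it. I'd only move to carrier deletions if compartmentation is central to your project.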